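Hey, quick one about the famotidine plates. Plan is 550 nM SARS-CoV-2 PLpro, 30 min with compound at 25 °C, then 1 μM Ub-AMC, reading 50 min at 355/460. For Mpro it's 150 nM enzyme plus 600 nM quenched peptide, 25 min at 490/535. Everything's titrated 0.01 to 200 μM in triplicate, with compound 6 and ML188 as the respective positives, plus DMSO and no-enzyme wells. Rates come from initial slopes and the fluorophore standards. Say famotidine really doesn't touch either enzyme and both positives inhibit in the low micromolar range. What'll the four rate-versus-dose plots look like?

With 200 μM compound in a fluorescence assay, the thing to think about is optical interference, especially at 355/460. Famotidine absorbs mainly below about 320 nm, though, so it won't appreciably filter or add light in either channel, and it's far too dilute for meaningful collisional quenching. The positives also absorb mainly at shorter wavelengths than you're using, and they act at low micromolar levels. Any steady background fluorescence would shift the starting signal and drop out of your slopes, so I wouldn't expect optics to change the picture.

Both famotidine plots, PLpro and Mpro, will be flat at about the DMSO rate from 0.01 to 200 μM, with ordinary replicate scatter and no IC50 to fit. Compound 6 on PLpro and ML188 on Mpro will each give a falling sigmoid against log dose, starting at the DMSO rate, passing halfway in the low micromolar range and approaching the no-enzyme rate at the top. You'd report no detectable inhibition of either protease by famotidine up to 200 μM.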